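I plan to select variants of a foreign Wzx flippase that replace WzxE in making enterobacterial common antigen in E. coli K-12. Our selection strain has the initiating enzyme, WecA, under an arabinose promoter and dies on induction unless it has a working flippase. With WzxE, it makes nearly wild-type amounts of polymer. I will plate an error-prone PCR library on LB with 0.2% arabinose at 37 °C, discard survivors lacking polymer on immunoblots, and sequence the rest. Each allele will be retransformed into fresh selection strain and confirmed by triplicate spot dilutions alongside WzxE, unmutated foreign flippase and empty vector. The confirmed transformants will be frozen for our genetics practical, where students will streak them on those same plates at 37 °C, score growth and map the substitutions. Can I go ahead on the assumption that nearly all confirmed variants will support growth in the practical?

Induction kills your strain because lipid III accumulates on the inner face of the membrane and ties up the undecaprenyl phosphate needed for peptidoglycan. A cell can therefore survive either by flipping that intermediate or by never making it. Mutations that inactivate WecA or block its induction will probably appear on the selection plates, but those cells should lack polymer and fail your immunoblot. A subtler chromosomal change, such as one that reduces flux or helps another flippase do the job, could pass the blot. It would be left behind when you move the allele into fresh strain, however, and those fresh transformants are what you are freezing.

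Flipping alone does not free the carrier, so there could also be trouble if the intermediate stalled on the periplasmic side. The nearly normal polymer level with WzxE shows that the downstream machinery works in this strain, and a variant flippase would hand it the same substrate. Some of the sugar may end up on lipopolysaccharide core or in the cyclic form of the antigen, but those routes release the carrier too. They could alter the strength of a blot without threatening growth.

Some variants may flip slowly, or succeed through higher expression instead of altered specificity. That could matter at another temperature, at stronger induction or on bile salts, but your students will use the medium, inducer concentration and temperature on which each allele has already passed twice. Streaking for growth also asks no more of the cells than your triplicate spot dilutions, which distinguish growth of the whole population from a few escapers and show the margin over the unmutated flippase and empty vector. Ordinary freezing and recovery give no particular reason for that phenotype to change.

I am confident that nearly all the confirmed variants will support growth in the practical, because your confirmation is essentially the same test on the same clones. Go ahead as planned.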